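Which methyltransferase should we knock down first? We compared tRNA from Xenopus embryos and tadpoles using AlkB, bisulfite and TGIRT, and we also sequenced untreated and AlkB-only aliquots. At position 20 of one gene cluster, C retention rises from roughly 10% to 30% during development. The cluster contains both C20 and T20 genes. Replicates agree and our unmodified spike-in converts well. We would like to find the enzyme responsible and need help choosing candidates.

Hold off on knockdowns until you know which transcripts supply those C reads. Your T20 genes yield tRNAs that may carry acp3U. AlkB leaves it intact, and TGIRT often miscopies it so that the read shows C. A developmental rise in those transcripts, or in their uridine modification, could create your trend without any cytosine methylation. Replicates would reproduce it, and an unmodified spike-in would miss it.

For each stage, sort reads into C20 and U20 members using differences elsewhere in the molecule, never position 20 itself. From the AlkB-only aliquot, measure the C20 share, f, and the rate, e, at which U20 members read as C. Expected retention without m5C is about (1−f)·e. If the members cannot be separated, look for AlkB-resistant mismatches in clusters encoding only U20, treating their rate as a rough guide.

Pursue an enzyme only if independently assigned C20 reads retain C after bisulfite, or pooled retention clearly exceeds that background. Then check that the developmental rise remains. Otherwise, drop the site as probable misincorporation at a modified uridine. Naming acp3U with confidence would take something like mass spectrometry.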